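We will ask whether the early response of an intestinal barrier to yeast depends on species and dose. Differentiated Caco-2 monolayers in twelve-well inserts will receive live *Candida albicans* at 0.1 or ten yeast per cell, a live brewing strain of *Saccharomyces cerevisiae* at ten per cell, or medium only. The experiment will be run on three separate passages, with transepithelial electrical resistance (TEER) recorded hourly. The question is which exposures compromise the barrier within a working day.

The natural first analysis would express TEER as a percentage of baseline and call any increase a tighter barrier. We will not draw that inference. Live yeast of either species increase Caco-2 TEER for about six hours, and with high-dose *C. albicans* they do so while ZO-1 and occludin are being lost from the membrane. Yeast collecting on the surface may contribute resistance themselves. Our conclusions will rest on tracer flux and direct examination of junctions, as follows.

1. Before inoculation, we will use TEER to qualify monolayers, then allocate them at random, reserving inserts for microscopy and extraction.

2. At time zero, we will add the yeast and 1 mg/mL Lucifer Yellow apically. Basal fluorescence, F, will be read at once and hourly through eight hours, with excitation at 425 nm and emission at 540 nm. No run will stop short of seven hours, since a clear leak is not expected until about then.

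3. Relative flux will be calculated within each passage as 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), where the control is medium only. Values reliably above 100 across passages will count as increased leakage. Null results before seven hours will be reported as inconclusive.

4. To detect damage that precedes leakage, we will stain ZO-1 at two hours and score gaps on coded images. Membrane extracts taken at two, four and six hours will be blotted for ZO-1 and occludin.

5. Cell death will be assayed in parallel. Where it increases, leakage will not be attributed solely to junctions, because dying cells admit dye too.

6. Dose dependence will be assessed between the two *C. albicans* groups, and species dependence between the two groups given ten yeast per cell.

An exposure that disrupts junction proteins and subsequently increases flux will be declared damaging, with onset assigned to the first abnormal stain or blot, even if TEER was rising at that time.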